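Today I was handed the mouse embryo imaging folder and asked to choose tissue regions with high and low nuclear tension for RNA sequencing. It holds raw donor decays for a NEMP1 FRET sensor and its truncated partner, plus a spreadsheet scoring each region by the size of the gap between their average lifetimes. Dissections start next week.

That score assumes the truncated partner marks zero force. Such controls usually read shorter, but limited evidence says NEMP1's can read longer, so the biggest gap could mark the slackest tissue.

I'll refit first, fixing the fast component from each whole field and excluding it as probable autofluorescence. Then I'll compare construct means and check that the control stays at the envelope and reads steadily across regions. I also need donor-only to read longest and Rho-kinase inhibition to shorten the sensor's lifetime. Only then will I rank regions, calling the longest sensor lifetimes high tension.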